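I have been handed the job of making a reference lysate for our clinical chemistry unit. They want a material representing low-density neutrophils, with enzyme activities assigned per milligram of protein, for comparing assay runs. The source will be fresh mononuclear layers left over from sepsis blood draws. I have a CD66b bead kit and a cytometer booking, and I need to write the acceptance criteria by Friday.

Ordinarily I would accept anything above 95% CD66b⁺, but that figure can hide monocytic cells. In sepsis, CD66b-low CD14⁺CD15⁻ cells can follow the bright granulocytes onto the beads, and their protein would enter my denominator.

I cannot count them after lysis, and there is no dependable figure to borrow. I will therefore plot CD14 against CD66b for every donation, gating live singlets broadly enough to keep monocytes. Since this material must represent neutrophils, I will deplete CD14⁺ cells before selection, recheck the product and base acceptance on its CD66b-high CD14⁻ percentage.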